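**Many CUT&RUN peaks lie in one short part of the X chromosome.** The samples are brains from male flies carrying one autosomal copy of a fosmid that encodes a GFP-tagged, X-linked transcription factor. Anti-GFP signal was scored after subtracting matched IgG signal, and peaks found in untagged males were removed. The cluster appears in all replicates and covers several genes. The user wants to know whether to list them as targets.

Reads from a genomic transgene align to the place it was cloned from, wherever it now sits. One fosmid copy therefore doubles the template for that part of the male X. If GFP and IgG coverage both double, so does their difference, and background can become peaks. Untagged flies miss the effect, and tagged replicates repeat it.

**Diagnosis.** Map the fosmid's ends. Compare the number of calls between them with equally long flanks and with total calls multiplied by the clone's fraction of the mappable genome.

**Remedy.** Exclude the full interval, regardless of scores, and find the motif using the remaining calls. Recover peaks individually on independent evidence, such as a strong match beside a distinct summit, after checking that random local windows of equal size seldom match. Only then list targets, documenting the interval, exclusions and recoveries.

**Confirmation.** The copy-number explanation is plausible but unproven, so check that the excluded calls are motif-poor and that no pile-up remains. Label them unresolved, because some could be real binding without a motif.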